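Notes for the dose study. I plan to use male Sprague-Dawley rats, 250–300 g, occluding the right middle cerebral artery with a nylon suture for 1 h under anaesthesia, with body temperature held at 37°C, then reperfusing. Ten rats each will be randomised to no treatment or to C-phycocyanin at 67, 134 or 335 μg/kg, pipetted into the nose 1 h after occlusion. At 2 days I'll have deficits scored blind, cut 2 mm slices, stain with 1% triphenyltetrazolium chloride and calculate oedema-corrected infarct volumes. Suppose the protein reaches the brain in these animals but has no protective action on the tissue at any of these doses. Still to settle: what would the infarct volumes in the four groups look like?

The controls get no nasal vehicle, so could dosing itself alter the infarcts? It would have to change something like temperature or anaesthetic exposure appreciably. Dosing coincides with reperfusion, when all groups are anaesthetised and temperature-controlled anyway, and a small nasal volume is very unlikely to rescue tissue. Randomisation spreads surgical variation across groups, and oedema correction limits distortion from swelling.

All four groups should therefore have similar, substantial infarcts in the right striatum and overlying cortex. Individual volumes will scatter widely, with an SD of roughly 30% of the mean, so group means may differ by roughly 10–20% by chance. Expect overlapping distributions with no systematic dose trend.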